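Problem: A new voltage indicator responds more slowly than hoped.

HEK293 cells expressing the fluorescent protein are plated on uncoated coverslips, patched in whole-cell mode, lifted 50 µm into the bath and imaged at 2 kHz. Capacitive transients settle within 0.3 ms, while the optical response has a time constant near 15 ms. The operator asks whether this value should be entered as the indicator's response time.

Accept the value as the indicator's own response time. Glass can slow an optical response when the imaged membrane seals against it and must charge through a narrow, resistive cleft, as beneath a peeled oocyte in TIRF. That geometry calls for a hydrated polyethylenimine cushion. These cells have been lifted clear and are surrounded by solution, so a coating would change nothing. Both the clamp and the camera are much faster than the signal. Correct for photobleaching, fit the onset and recovery normally, and record the temperature and step voltages.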